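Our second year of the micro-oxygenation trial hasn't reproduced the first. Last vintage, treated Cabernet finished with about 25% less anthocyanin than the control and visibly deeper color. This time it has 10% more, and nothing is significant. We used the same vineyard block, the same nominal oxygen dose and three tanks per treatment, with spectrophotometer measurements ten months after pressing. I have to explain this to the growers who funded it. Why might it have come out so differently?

Most likely the oxygen had less effect on this year's wine. Last year's pattern is what you expect when oxygen helps convert free anthocyanins into stable pigment, while a nonsignificant 10% is best read as inconclusive. I'd check these in order:

1. Three tanks give an imprecise estimate, so last year may have overstated the benefit. If your assay subtracts SO2-resistant color from total color in acid, it magnifies small differences once much of the pigment has polymerized. In year-old barrels, that scatter can swamp a 25% gap even when color is uniform. Tanks may vary less, so plot every tank and test the treatment-by-year interaction, for color too, before concluding that the years differ.

2. The wine differed. Tannin, anthocyanins and pH vary by vintage, even within a block. Compare the starting analyses, and set future doses to suit the wine.

3. The timing or cellar conditions differed. Oxygen does most before malolactic fermentation, while SO2 binds the acetaldehyde involved and lees consume oxygen. Compare the logs, and aim to treat racked wine before malolactic at about 15 °C.

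4. Less oxygen arrived, or the controls picked some up. Check gas use, diffusers, leaks and racking records, and monitor dissolved oxygen next time.

The quickest lab check is SO2-resistant pigment and color after acetaldehyde addition, comparing treated with control within each vintage. Both avoid that subtraction. More resistant pigment in this year's treated tanks would mean the treatment did work.

I'd tell the growers: "We saw deeper color in one vintage and no clear effect in the next. We're checking why before recommending it routinely."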